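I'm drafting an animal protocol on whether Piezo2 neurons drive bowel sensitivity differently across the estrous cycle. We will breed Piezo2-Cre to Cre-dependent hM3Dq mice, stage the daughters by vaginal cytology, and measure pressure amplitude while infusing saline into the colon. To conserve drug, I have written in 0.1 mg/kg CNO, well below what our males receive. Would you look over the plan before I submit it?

Change the animals before you submit. Even 0.1 mg/kg is about ten times the level above which these females develop labored breathing, whatever their cycle stage. Male doses kill them, and the intrathecal route also impairs breathing. No safe, effective dose is established.

I would write the protocol this way:

1. Use Piezo2-Cre mice that have not inherited hM3Dq, with males as positive controls.
2. Target colonic afferents by injecting retrograde AAV-hSyn-DIO-hM3Dq-mCherry (about 5 µL into 20 µL of saline) at four muscle-wall sites spanning 1 cm, about 3 cm from the anus.
3. Two months later, stage the females, take baselines, and give 2 mg/kg CNO intraperitoneally. Repeat the recording within one to two hours.
4. Specify respiratory monitoring and humane endpoints, since the safety data are limited.
5. Require mCherry in T13–L2 and L6 ganglia, but not L4.
6. Test the sex-by-treatment interaction before exploring cycle stage.

State in advance that females may not become hypersensitive. If so, examine the channel's role through Nav1.8-Cre deletion of Piezo2, which can lower female baseline sensitivity, and leave the CNO dose alone.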